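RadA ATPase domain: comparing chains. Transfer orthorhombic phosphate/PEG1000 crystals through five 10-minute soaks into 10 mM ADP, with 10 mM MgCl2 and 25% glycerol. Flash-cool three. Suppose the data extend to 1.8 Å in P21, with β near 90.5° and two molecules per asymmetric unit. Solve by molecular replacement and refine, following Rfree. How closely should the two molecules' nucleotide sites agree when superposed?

I first ask what the soaks do besides delivering ADP. Phosphate competes for the P-loop and can precipitate magnesium, but five transfers should dilute it greatly, provided the soaks omit it. Fifty minutes should let 10 mM ADP reach and fill both sites in ordinary small crystals.

Glycerol, ligand binding and cooling can also shift the packing, plausibly explaining the drop to P21. The two chains would then be former symmetry mates with almost identical surroundings. A half-degree shear needs only a slight movement of whole molecules, which superposition removes.

That transition could also produce twin domains. A substantial untreated twin fraction would raise Rfree and blur differences between the chains, so I would check intensity statistics and spot splitting in all three crystals. It would matter for claims about subtle asymmetry, but is unlikely to conceal a very different binding mode at 1.8 Å if refinement and omit maps are good.

I expect the sites to agree closely, to roughly 0.2 to 0.3 Å RMSD for the P-loop backbone and bound phosphates, with the same ADP pose and magnesium coordination. The exposed adenine, flexible side chains and outer waters may differ somewhat more.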